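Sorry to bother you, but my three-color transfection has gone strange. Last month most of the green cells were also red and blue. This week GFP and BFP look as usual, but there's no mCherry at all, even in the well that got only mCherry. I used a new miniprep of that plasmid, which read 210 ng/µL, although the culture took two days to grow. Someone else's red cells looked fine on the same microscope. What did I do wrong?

You probably did nothing wrong in the transfection. I suspect the new miniprep contains little or no mCherry plasmid. Two days is slow, and suggests that a contaminant or plasmid-free bacteria grew once the antibiotic wore off, or that the antibiotic was the wrong one. Genomic DNA and RNA also absorb at 260 nm, so 210 ng/µL doesn't prove you have plasmid.

The quickest check is to run about 300 ng on a gel, both uncut and digested, beside the old prep if any remains. A smear, a single very large band or an empty lane means a bad prep. Crisp bands of the wrong sizes mean a mixed-up or rearranged plasmid. If the pattern looks right, send it for whole-plasmid sequencing, since a digest can miss a small mutation.

Meanwhile, check the resistance marker on the map and retransform from the old tube or original stock. Even an apparently empty tube rinsed with 10 µL of water usually gives colonies. Pick two or three from a fresh plate, grow them for 12 to 16 hours with fresh antibiotic, and start again if they aren't cloudy by morning.

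Test the new preps alone, beside your colleague's red plasmid, before repeating all three colors. Make a glycerol stock of one that works, and borrow theirs if yours can't be recovered.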